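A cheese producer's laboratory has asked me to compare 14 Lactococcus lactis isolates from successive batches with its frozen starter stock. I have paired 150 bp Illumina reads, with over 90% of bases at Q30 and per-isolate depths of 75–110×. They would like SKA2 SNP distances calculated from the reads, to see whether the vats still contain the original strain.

The natural first move is `ska build` with its default filters, followed by `ska distance`. Before starting, I ask whether anything here could make different strains look falsely similar.

The minimum k-mer count of 5 can do that when depth is below about 30×. Read ends and quality filtering push real counts down towards the threshold, sites drop out, and near 20× most SNPs can disappear from an alignment. Such data need a cutoff chosen with `ska cov`.

My shallowest isolate, however, has 75×. At k=31 that gives up to 75 × 120/150 = 60-fold k-mer coverage. Even if quality filtering removed half, the mean would be 30, and a true k-mer would hardly ever appear fewer than five times. The default will remove errors as intended, and I have no reason to lower it.

I'll build at k=31 with the standard filters, glance at the `ska nk` totals as I always do, and report each batch's distance from the stock. The ordinary caveat about SNPs in repeats or very close together still applies.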